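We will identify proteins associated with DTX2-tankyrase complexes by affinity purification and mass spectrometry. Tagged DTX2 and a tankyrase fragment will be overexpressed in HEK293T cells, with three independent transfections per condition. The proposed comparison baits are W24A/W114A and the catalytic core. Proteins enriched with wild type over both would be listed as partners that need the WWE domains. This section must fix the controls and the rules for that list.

We will add DTX2 176-622, which lacks only the WWE region, and base domain assignments on it. The proposed baits would misclassify tankyrase itself. In these cells W24A/W114A binds it less well and the core does not bind, yet the overexpressed deletion binds and monoubiquitylates the fragment. The deletion thus cannot serve as a tankyrase-free control either. Empty vector will define background.

Before mass spectrometry, we will titrate each bait over two or three doses and select matched soluble levels. Co-immunoprecipitation will verify binding. A separate tagged-ubiquitin pull-down, with C412A/C415A as the inactive control, will verify modification.

Each partner will be scored above background and relative to recovered bait. Partners lost with the deletion will be called WWE-dependent in this assay only after its folding is confirmed. Those recovered only with excess deletion will remain unassigned.

Partners retained at matched levels may still contact the WWE domains in intact DTX2. We will list them under "residues 176-622 sufficient for co-purification", even when they are lost with both proposed baits.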